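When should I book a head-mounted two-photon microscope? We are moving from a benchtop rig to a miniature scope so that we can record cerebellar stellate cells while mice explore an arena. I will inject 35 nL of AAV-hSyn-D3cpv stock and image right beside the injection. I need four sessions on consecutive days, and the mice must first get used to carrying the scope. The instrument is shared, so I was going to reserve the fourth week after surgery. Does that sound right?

**Best answer:** Book days 6–9, counting injection as day 0, and give intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before the virus.

Changing microscopes does not change how these cells tolerate the expression. They are bright by days 3–4, but may stay usable only until about day 6, or about day 12 with mannitol. Their axons then bead, and they die within a few days. By week four, your targets could be gone.

Use a cautious deadline of day 10 with mannitol, or day 5 without it. The latest start is deadline − (sessions − 1) × spacing, so yours is 10 − 3 × 1 = day 7. Starting on day 6 leaves a spare day. Do arena and dummy-scope training before the injection, fitting the mount in an earlier surgery, and allow about three days of recovery.

These timings rest on little evidence, so pilot your batch. Take stacks of the same cells every two to three days from day 3, and set your deadline two to three days before the first beading, swelling or loss.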